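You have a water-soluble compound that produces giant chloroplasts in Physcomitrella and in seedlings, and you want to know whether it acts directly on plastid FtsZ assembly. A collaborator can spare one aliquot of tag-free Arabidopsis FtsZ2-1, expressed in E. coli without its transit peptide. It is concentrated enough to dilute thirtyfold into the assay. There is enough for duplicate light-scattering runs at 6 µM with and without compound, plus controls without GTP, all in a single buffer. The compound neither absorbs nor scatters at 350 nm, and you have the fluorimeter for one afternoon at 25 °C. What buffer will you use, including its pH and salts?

With one aliquot and one buffer, I need conditions in which FtsZ2-1 assembles visibly but could still be pushed either way. Giant chloroplasts could result from blocked assembly or from overstabilised filaments. The protein has no tag or transit peptide to interfere, and it should polymerise without FtsZ1.

It normally works in the stroma, which runs from about pH 7 in darkness to 8 in light, with plentiful potassium and millimolar magnesium. That points to an ordinary HEPES polymerisation buffer near pH 7.5.

If a well-run afternoon in that buffer told me nothing, the likeliest cause would be thin filaments that scattered too little light. Bacterial FtsZ is often assayed in MES at pH 6.5 with 10 mM magnesium, partly because lateral association strengthens the signal. But 6 µM should be comfortably above the critical concentration, and I expect the slow turnover of plant FtsZ2 to let polymers accumulate. Lowering the pH would also move an acidic protein towards its isoelectric point, encouraging aggregation, and might change the compound's charge. I don't think a weak signal is likely enough to justify that, or to justify calcium, which could force bundling and conceal a real effect.

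Carryover worries me little, since thirtyfold dilution turns even 10% glycerol and 300 mM salt into about 0.3% and 10 mM. The compound needs no organic solvent and is optically silent, while any protein precipitation it causes should appear in the controls without GTP. Assembly may be leisurely at 25 °C, but eight runs of twenty minutes fit the afternoon, and millimolar GTP should outlast each one.

I will use 50 mM HEPES-KOH at pH 7.5, 100 mM KCl and 5 mM MgCl2, starting assembly with 1 mM GTP after recording a baseline. My two precautions are to spin the thawed aliquot cold to remove aggregates and to bring the compound and GTP stocks to pH 7.5. I am fairly confident this will give a readable GTP-dependent rise, although an unchanged trace would speak only for FtsZ2-1 on its own.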